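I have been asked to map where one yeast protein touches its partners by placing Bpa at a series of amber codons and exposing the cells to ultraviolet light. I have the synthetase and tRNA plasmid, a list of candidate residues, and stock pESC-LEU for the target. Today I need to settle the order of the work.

I must inactivate the leucine tRNA gene beside LEU2 before making any mutants. It starts 463 nucleotides upstream of the marker's start codon and is reported to cut Bpa incorporation substantially. If I simply cloned into the stock vector, I might score true contacts as negatives and have to rebuild everything.

After checking that HpaI and SfoI cut nowhere else, I will drop out the piece between their sites and close the purified, blunt-ended backbone. Junction sequencing and growth without leucine will verify the repair. Then I can insert the target with its own promoter, a C-terminal triple FLAG tag, and a non-amber stop.

My first few mutants will include a known contact. I want full-length protein that depends on Bpa, starting at 0.5 mM, and a shifted band that also depends on 365 nm light. Complementation would not convince me, since readthrough can make functional protein.

The mechanism is unsettled, and I have no number for the effect. Putting one mutant on the stock backbone as well will show how much it matters here.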